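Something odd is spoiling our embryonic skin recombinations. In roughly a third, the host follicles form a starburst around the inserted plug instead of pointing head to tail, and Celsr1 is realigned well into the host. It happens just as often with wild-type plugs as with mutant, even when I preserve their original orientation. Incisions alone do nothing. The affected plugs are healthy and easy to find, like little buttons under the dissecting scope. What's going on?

My bet is mechanics. The button shape suggests those plugs have integrated poorly and rounded up or been squeezed as the wound contracts, straining the surrounding skin, and tissue deformation can reorient Celsr1. That would explain why genotype and orientation don't matter, and a simple incision wouldn't create the same inward pull.

Check whether starbursts track with raised plugs ringed by elongated cells. Use confocal side views of uncompressed, phalloidin-stained explants, since flat projections hide doming. Film the first day for host tissue moving inward. Compare an empty hole and an inert plug: a starburst around either means no graft signal is needed.

Cut plugs to match the hole's size and thickness, drain trapped fluid, and let both tissues attach flat to the filter. If they still dome, abut two flat sheets instead. Exclude buttons blind to genotype and polarity, since they could mimic non-autonomy, and report how many each group lost.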